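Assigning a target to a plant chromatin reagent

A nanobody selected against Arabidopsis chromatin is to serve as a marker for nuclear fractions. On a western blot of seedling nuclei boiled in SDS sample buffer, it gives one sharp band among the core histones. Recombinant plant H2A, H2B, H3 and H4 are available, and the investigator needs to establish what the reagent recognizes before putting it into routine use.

The first gel should contain natural partners loaded together. Run extract, each histone alone, H2A plus H2B, H3 plus H4, and all four. Use preassembled complexes or equimolar mixtures, with about 0.5–1 µg of each histone, keeping that amount the same alone and mixed. Retain the original gel and transfer conditions.

The mixtures matter because a denaturing blot does not always keep proteins apart. Histones that overlap in the gel can probably reassociate on the membrane as SDS is removed. A nanobody specific for the H2A–H2B dimer can therefore give one sharp extract band while leaving every single-histone lane blank.

If a histone reacts alone, it suffices for binding. If a pair reacts and its components do not, binding depends on the partner. Confirm this by overlay: blot each partner separately, incubate strips with the other partner or buffer, wash, and probe. Only partner-treated strips should react. Then compare single histones with assembled complexes by ELISA. Evidence for this behavior is limited and its frequency unknown, so let these controls decide each case.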